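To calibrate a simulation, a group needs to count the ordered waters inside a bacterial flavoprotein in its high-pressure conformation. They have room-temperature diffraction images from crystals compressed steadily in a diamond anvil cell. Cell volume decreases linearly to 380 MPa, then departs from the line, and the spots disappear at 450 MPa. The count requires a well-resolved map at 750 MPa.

Start from what produces spots. Random molecular displacements with mean square u² along the scattering direction reduce intensity at resolution d by the factor exp(−4π²u²/d²).

Suppose a fraction f of molecules switch conformation independently, each shifting by δ. Then u² gains roughly f(1−f)δ², which is largest for an even mixture. Mismatched contacts can also break long-range order, which waiting at 750 MPa need not repair.

Cooperative switching would preserve order but is thought to be slow. This suggests supplying time while the lattice is intact. The mechanism is a proposal, and the settings come from limited experience:

P(hold) ≈ ⅔ × P(failure) = 300 MPa, for 12–16 hours.

That pressure lies in the linear region, as required. Hold a fresh crystal there, stabilized in pressure medium, even if its spots weaken. Recheck pressure, ascend to 750 MPa, and collect once pressure and cell are steady. If it fails, vary the hold with another crystal, though unfolding or incompatible packing may defeat it.

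Count waters after confirming a break in the volume curve, using an ambient structure in the same medium as the reference.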